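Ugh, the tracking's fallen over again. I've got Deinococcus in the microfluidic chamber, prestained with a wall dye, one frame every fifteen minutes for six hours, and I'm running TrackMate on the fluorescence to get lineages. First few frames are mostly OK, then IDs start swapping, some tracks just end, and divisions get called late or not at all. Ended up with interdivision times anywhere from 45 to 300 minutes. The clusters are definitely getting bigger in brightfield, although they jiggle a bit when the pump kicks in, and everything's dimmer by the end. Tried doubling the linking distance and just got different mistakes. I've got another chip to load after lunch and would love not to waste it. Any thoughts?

Your likeliest problem is that you're tracking a disappearing label. The prestain bleaches and stays with old wall, so the new septa you need for calling divisions are dark. Pump movement adds swaps, and a longer linking distance just offers more wrong neighbours. I wouldn't trust those interdivision times yet.

Here's what I'd do, in order:

1. Before loading, step through three bad tracks. Missing or merged detections point to labelling or segmentation, while good detections that swap when the pump starts point to movement.

2. Keep a membrane label in the medium so new septa show. Nile Red works in Deinococcus, though it soaks into PDMS, so check the background. The D-amino acid BADA is a poor substitute, as a pulse leaves D. radiodurans septa essentially dark and sisters can look like one cell. Other D-amino acids need checking against a membrane stain and may need brief washouts for imaging. If no suitable label is ready, record brightfield at every frame and score a few clusters by hand.

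3. Image every five minutes, reducing the light per frame so the total dose stays similar. Leave one position on brightfield only. If it grows faster, cut the excitation further.

4. Use steady, low flow, clear any bubbles and tape down the tubing. Load sparsely and choose cells held snugly in one layer.

5. Register the movie on chamber features in brightfield and apply that correction to the fluorescence. Segment whole cells, for example with Cellpose, since spot detection copes poorly with rings. Use TrackMate's LAP tracker with splitting on, merging off, gap closing across one missed frame and a linking distance of about 1 to 1.5 µm.

6. Define division as septum completion, because daughters stay attached long afterwards. In rich medium at 30°C, expect cycles of roughly two to three hours.

Run the first 30 minutes, including a pump cycle, and try tracking that before committing the afternoon. If cells later pile out of the focal plane, stop those lineages there. Twenty hand-checked cycles will make this chip worthwhile and give you a benchmark for tuning the tracker.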